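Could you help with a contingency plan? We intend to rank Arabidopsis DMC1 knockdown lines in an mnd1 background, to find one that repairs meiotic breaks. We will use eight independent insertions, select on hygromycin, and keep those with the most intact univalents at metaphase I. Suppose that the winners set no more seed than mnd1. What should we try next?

Your ranking rewards an intermediate state. Whenever later steps ask more of a cell, selection on an early sign can fill the shortlist with failures. Pancreatic progenitors grown from stem cells, for instance, can carry both standard identity markers yet yield few insulin-making cells, so protocols must be judged on final yield.

Your univalents are the early sign. They may contain breaks, probably splinted by cohesion between sisters, so screening more lines that way could just produce more false winners.

Re-rank the lines you have at anaphase II to early telophase II, when separated sisters expose the damage. Aim for at least 50 cells per line from several plants, alongside wild type, mnd1 and dmc1. Count fragments per cell to catch partial repair. Look for fragmentation near the dmc1 level, confirm that breaks form, and compare seeds per silique with dmc1, since even full rescue should give only its low fertility.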